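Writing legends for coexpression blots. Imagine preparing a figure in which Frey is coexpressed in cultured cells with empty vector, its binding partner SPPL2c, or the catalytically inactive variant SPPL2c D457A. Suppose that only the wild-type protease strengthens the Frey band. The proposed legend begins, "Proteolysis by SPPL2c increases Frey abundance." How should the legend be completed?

The only inactive protease in this figure is missing a catalytic aspartate. Replacing either of SPPL2c's two catalytic aspartates abolishes cleavage, but it also weakens the interaction with Frey. A mutant altered in the PAL motif retains both residues, fails to cleave a known substrate, and still raises Frey on coexpression. The proposed heading is therefore wrong.

If the aspartates hold Frey in the catalytic center and protect it from degradation, this difference between mutants is just what one would expect. The legend need not offer a mechanism, however. Build the figure and its description as follows.

1. Add a mutant of the PAL motif in transmembrane segment nine. Changing the other aspartate would merely reproduce the ambiguity of D457A.
2. Compare empty vector, wild type, D457A and the PAL mutant in independent transfections, adjusting DNA amounts until protease levels are similar.
3. Blot Frey, SPPL2c and a loading control. Include a known substrate, such as RAMP4-2, to show that both mutants are inactive under your conditions.
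4. Read the panels together. An inactive mutant that raises Frey shows that cleavage is dispensable. Were both mutants to fail, you would need to show that they still bind Frey before favoring proteolysis.
5. To make a statement about binding, add a co-immunoprecipitation. Use an active mutant altered near an aspartate and a related ER protease as controls.
6. State the cell line, substitutions, antibodies and number of replicates, and say that the proteins were overexpressed.

An expanded figure showing a rise with the inactive PAL mutant can be headed "SPPL2c increases Frey abundance independently of its cleavage activity." For the present three lanes, use "The increase in coexpressed Frey requires SPPL2c residue D457."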